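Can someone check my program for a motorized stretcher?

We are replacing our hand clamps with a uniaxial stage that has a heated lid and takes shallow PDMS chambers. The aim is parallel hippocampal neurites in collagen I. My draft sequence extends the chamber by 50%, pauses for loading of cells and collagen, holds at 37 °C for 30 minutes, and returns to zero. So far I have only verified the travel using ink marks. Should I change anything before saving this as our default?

Best answer: Move the return to zero ahead of the heating step. As written, your program compresses a set gel, which can kill most of the neurons by day 3. Being freshly dissociated and round does not protect them, and a stain at two hours can still look fine. The solid network buckles and probably transmits stress to the cells, whether a hand or a motor releases it. The same movement in partly liquid collagen aligns the fibrils and preserves survival.

Set up the run as follows.

1. Treat the chamber, ideally about 0.35 mm deep, with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for two hours so the gel will grip. Rinse and dry it.
2. With the heater off and the stage at room temperature, extend by 30–40%. Further travel adds little alignment.
3. Dispense ice-cold, neutralized collagen at 2.5 mg/ml with 2–4 million cells/ml.
4. Wait about five minutes from loading, then return to zero.
5. Heat to 37 °C for 30 minutes, then add medium.

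Before saving the wait time, calibrate it on the stage with labelled collagen, since leftover warmth will speed gelation. Choose the shortest wait that aligns well once short fibrils are visible. Random fibrils suggest that the return came too soon, while buckled fibrils and surface wrinkles suggest that it came too late. Repeat this if the pH, concentration or batch changes.

Validate the program on day 3 or later with live/dead staining and a metabolic assay against a chamber that was never extended. Separately, average cos(2θ) for fibrils and neurites at several depths, measuring θ from the perpendicular to the motor's travel. One is perfect alignment and zero is no net alignment.

Delayed death is known only qualitatively, in one neuron type at 50% stretch. The latest safe release is unknown, so check survival again whenever you lengthen the wait.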